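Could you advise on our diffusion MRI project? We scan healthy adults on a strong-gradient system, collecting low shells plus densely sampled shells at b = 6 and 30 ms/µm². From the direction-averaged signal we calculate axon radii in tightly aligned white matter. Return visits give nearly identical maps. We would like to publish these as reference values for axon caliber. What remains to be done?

A wrong model can repeat beautifully, so calculate the radius twice. Take each high shell's normalized zeroth- and second-order spherical harmonic norms, the spherical mean (SM) and variance (SV). Use r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), first with y = √b·SM, then y = b^(3/2)·SV/(2bD∥ − 3). Here κ = 7γ²G²δ/(48D₀), with axial diffusivity D∥ and intrinsic diffusivity D₀.

A single axonal compartment requires matching answers. If an offset survives noise checks and plausible diffusivities, publish both as effective MR radii. SV cancels somas, but glial processes can inflate both estimates, usually SM more.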